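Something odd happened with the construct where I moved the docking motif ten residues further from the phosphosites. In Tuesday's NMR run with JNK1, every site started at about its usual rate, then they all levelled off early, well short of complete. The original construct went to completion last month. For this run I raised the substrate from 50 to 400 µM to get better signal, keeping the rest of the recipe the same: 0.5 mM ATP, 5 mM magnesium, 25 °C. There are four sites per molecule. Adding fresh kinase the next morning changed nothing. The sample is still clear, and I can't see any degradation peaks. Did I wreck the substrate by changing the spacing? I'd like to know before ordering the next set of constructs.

Your substrate is very probably fine, and the reaction ran out of ATP. Four sites at 400 µM need 1.6 mM ATP, and you supplied 0.5 mM, enough for about 31% of them. At 50 µM substrate you needed only 0.2 mM, so the recipe worked. This also explains why the sites started normally, stopped together and ignored fresh kinase.

You can confirm it with the sample you have:

1. Add up the fractional occupancies of the four sites. A total near 1.25 phosphates per molecule, or a little less, fits ATP exhaustion. The faster sites will have taken more than their share.
2. Add another 4 mM ATP from a stock adjusted to pH 7, and raise magnesium to 10 mM. Check the pH, since unneutralised ATP is acidic and will move your peaks.
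3. Record a few more spectra. Phosphorylation should resume, though you may need fresh JNK1 if the sample has been sitting since Tuesday. Use this run to check the endpoint, and measure rates on a new sample.

If it restarts but slows before finishing, the likeliest cause is inhibition by accumulated ADP. Exchange into fresh reaction buffer and add kinase again, or regenerate ATP with about 5 mM phosphoenolpyruvate, 10 U/mL pyruvate kinase and 50 mM KCl. If nothing happens at all, test your ATP and kinase stocks on the original construct.

For future runs at 400 µM, use 5 mM ATP and 10 mM magnesium, with enough buffer to hold the pH. Alternatively, 100 µM substrate with 2 mM ATP produces less ADP and often gives adequate signal on a cryoprobe.

Go ahead with the order once the reaction restarts. To measure what the spacing itself does, run both constructs at the same concentration with the same kinase batch, because high substrate concentrations can mask differences in docking.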